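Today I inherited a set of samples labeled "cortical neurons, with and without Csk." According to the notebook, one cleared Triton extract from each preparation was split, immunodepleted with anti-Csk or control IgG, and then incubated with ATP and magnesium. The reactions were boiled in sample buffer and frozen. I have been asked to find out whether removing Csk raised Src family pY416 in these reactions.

Do I need to isolate a particular pool? I would if Csk had been knocked down in living neurons, where a response near the plasma membrane can disappear among unaffected internal kinase. Here, though, Csk was removed after detergent extraction. The compartments were already mixed, and my question concerns the reaction as a whole.

I will blot the samples directly at unsaturated loads, divide pY416 by total Src and Fyn, and compare each depleted reaction with its IgG partner. I will also probe for Csk to confirm its removal.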